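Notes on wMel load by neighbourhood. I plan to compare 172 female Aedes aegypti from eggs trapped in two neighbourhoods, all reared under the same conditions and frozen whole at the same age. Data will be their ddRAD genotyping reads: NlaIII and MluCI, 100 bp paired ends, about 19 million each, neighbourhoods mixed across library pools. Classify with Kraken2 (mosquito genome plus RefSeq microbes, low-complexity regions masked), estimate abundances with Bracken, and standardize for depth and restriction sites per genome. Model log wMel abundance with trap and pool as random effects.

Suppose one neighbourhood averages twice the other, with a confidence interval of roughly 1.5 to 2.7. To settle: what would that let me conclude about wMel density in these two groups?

I'm using reads made for mosquito genotyping to count a symbiont, so I first wonder whether they sample it fairly. Digestion, size selection and PCR recover only some fragments, and counting restriction sites won't fully correct for that. But I'm comparing essentially the same wMel genome in the same host species, so the bias should be a shared multiplier that cancels in the ratio. Two four-base cutters should yield many fragments from a genome of about 1.3 Mb, so an occasional lost site hardly matters. To create my result, recovery would have to differ about twofold by neighbourhood, which is implausible with neighbourhoods mixed across pools.

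Could misclassification do it? The mosquito genome is in the database, low-complexity sequence is masked, and wMel is normally abundant in infected females, so genuine reads should swamp false assignments at this depth. Some reads may go to related Wolbachia strains, but in similar proportions in both groups. I can check that the genus-level total agrees.

I also wonder whether the average could mix density with infection frequency, since a few uninfected females would pull a log mean down strongly. Nothing here suggests that, and they would stand out with near-zero counts, so I can simply look at the distribution and report any separately.

I would conclude that females from one neighbourhood carry about twice the whole-body wMel density, measured relative to mosquito DNA, with a plausible range of 1.5 to 2.7 for the ratio of geometric means. Common rearing and matched age make that a credible biological difference between these groups. It wouldn't give me absolute bacteria per cell or density in a particular tissue, and it wouldn't identify the cause, since field-collected eggs bring both their genes and their maternal and early environmental history into the laboratory.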